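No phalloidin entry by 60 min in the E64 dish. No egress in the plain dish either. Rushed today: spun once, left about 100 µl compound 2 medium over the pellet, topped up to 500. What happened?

I almost certainly left too much compound 2 in. Taking 100 µl up to 500 is only a fivefold dilution, so a 1 to 2 µM block leaves 200 to 400 nM, enough to keep PKG inhibited. Poration needs PKG too, which explains both dishes without blaming the phalloidin or E64.

Next time, or now if the cells still look healthy:

1. I'll pellet the schizonts and remove essentially all the supernatant, finishing with a fine tip.
2. I'll wash twice in at least 1 ml of drug-free medium at 37°C, noting the time of the first resuspension.
3. I'll split into plain and phalloidin/E64 medium and image straight away for 45 to 60 minutes, expecting egress to start at around 10 to 20 minutes.

If the rewashed cells go, that confirms carryover, though I won't use their timings after the extended arrest. If nothing happens by 30 to 40 minutes, I'll check that the dish itself is at 37°C and look at a Giemsa smear. Unsegmented schizonts need longer in culture, while shrunken or degenerate ones mean a fresh prep, with the block kept to about 4 hours.

On rushed days, having the wash medium already aliquoted and warm will make the extra spins cost only a few minutes.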